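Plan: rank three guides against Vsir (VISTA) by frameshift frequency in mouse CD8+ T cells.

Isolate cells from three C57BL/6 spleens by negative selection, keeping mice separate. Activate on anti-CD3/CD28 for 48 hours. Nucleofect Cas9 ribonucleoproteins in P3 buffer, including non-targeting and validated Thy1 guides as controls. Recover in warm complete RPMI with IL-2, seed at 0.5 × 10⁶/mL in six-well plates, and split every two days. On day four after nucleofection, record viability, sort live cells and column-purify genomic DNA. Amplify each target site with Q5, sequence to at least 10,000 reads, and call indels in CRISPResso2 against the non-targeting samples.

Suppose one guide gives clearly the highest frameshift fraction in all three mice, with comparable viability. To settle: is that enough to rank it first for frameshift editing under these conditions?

Each guide is scored at its own target site, so the ranking is fair provided that differences between those measurements are small beside the winning margin.

Amplicons can differ in amplification efficiency and sequencing error. However, each frameshift fraction is calculated within one amplicon, so its overall yield largely drops out, and the non-targeting samples reveal background indels at the same site. Small indels change product length too little to cause much amplification bias. At 10,000 reads, sampling error is roughly half a percentage point, given ordinary amounts of input DNA.

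Large deletions that remove a primer site would be missed, and their frequency need not be equal among guides. That could disturb a close ranking. Such events are usually a minority of outcomes, however, so reversing a clear lead would require a marked imbalance, and nothing stated points to one. The result is best understood in its usual sense, as the frameshift fraction among amplifiable alleles.

Selection is another possibility, because VISTA can restrain T cell responses and its loss might alter expansion. All three guides target the same gene, so a shared growth effect would tend to change the fractions while preserving their order. Guide-specific toxicity would not be shared, but comparable viability argues against a large effect, and four days allows limited time for modest growth differences to accumulate. Sorting uses viability rather than VISTA staining, so differences in epitope loss cannot skew recovery. Ribonucleoprotein editing should also be largely complete by then, making repair speed an unlikely explanation.

A frameshift does not guarantee loss of functional protein or freedom from off-target cutting, but the proposed ranking claims neither.

The remaining risk of a wrong ranking appears low, and the experiment should go ahead as planned. A guide that clearly leads in all three mice, with comparable viability, can be ranked first for frameshift editing under these conditions with good confidence.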